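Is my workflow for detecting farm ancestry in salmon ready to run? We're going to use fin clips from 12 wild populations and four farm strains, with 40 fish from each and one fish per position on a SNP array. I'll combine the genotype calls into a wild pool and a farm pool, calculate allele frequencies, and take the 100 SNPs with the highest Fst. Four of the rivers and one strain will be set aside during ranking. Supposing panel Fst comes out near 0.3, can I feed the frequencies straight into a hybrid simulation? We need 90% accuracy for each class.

**Best answer:** Yes, you can. Salmon array data give inflated Fst when DNA from several fish is physically mixed and frequencies are estimated from the mixture's signal. Each of your array positions holds one fish, so your frequencies are counts of called alleles. Grouping those calls on a computer needs no pooling adjustment.

I would run the analysis like this:

1. Apply your normal genotype quality filters, and put the four reserved rivers and the reserved strain to one side.

2. In the remaining wild and farm groups, calculate each allele's frequency as twice the number of homozygotes for that allele, plus the number of heterozygotes, all divided by twice the number of fish called.

3. Rank the SNPs by Fst and take your 100, passing over markers tightly linked to one already chosen. Most hybrid assignment programs treat loci as independent.

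4. Simulate pure wild and pure farm fish by drawing two alleles per locus from the relevant frequencies. Make first-generation hybrids by drawing one allele from each group. Cross those hybrids with each other and with each parental group to obtain second-generation hybrids and both backcrosses.

5. Assign the simulated fish using the program and probability threshold you intend for real samples. Tabulate true against assigned class, so that easy pure fish do not hide poor performance on backcrosses.

6. Repeat steps 4 and 5 with frequencies from the reserved rivers and strain, keeping the same SNPs. Markers tend to look best in the samples used to choose them, however those samples were typed, so this is the more useful figure to report for new rivers.

If a class falls short, add markers or merge classes that your managers do not need to distinguish. If every class reaches 90% in both sets of simulations, accept the panel and start screening.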